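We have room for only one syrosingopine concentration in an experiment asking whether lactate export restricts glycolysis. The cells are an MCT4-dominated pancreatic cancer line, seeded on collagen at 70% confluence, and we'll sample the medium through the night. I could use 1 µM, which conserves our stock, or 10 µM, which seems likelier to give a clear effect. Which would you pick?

A harder push on one step is informative only if the rest of the system is left alone. Mildly obstructing an outflow often changes little, since the accumulating product drives itself out. That tempts people to escalate until something moves, by which time they may be disturbing production through another route.

For your cells, the product is lactate and the other route is intracellular pH. Expect roughly half the permeability to go at 1 µM, and only about 70% at 10 µM, where cells can also acidify. Because slipping from pH 7.2 to 7.1 takes about 20% off glycolysis, your clearer effect could be a pH effect that you credit to limited export.

I'd start with 1 µM, though responses are inconsistent across labs and lines, so verify the choice. Confirm with calibrated cSNARF1 that intracellular pH stays put, and buffer the medium strongly. On spare coverslips, load cells with 30 mM lactate for five minutes and remove it quickly, with drug in both solutions. The initial rate of alkalinisation times intrinsic buffering capacity gives efflux, and dividing by internal proton and lactate concentrations gives permeability. If that halves while the late output slope holds, the cells are compensating. If both halve at steady pH, you have evidence that export is limiting.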